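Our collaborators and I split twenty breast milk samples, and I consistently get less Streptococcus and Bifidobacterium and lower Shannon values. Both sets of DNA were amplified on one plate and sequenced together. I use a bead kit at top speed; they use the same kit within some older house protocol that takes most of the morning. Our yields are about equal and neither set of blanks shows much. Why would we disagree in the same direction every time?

Most likely their protocol opens tough cells that yours leaves intact. Streptococcus and Bifidobacterium both have thick Gram-positive walls that can survive even hard beating unless enzymes weaken them first, and under-recovering such organisms can lower Shannon by leaving the easily lysed ones dominant. A protocol that takes most of the morning probably includes an enzyme digestion or heating step before the beads. Equal yields don't argue against this, because most DNA in breast milk is human, and the shared plate and run largely exclude the downstream steps. The benefit of enzymes varies between labs and may not carry over from cow's milk to breast milk, so check it on your samples.

Ask for their actual bench protocol, including bead size, instrument and time. Top speed on a vortex adapter is much gentler than on a dedicated homogeniser, so the difference could also be mechanical. Harder isn't necessarily more accurate, though, and can lower the share of Streptococcus. The other real possibility is the milk preparation. Bacteria get trapped in cream, so if they keep the fat, spin harder or start with more milk, they may be extracting a different population.

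To find out, take four to six well-mixed milks and extract each in your lab by your method, their method, and yours with an enzyme step. A reasonable starting point is lysozyme at 20 mg/mL plus mutanolysin at 250 U/mL for 30 minutes at 37 °C, then proteinase K for 30 minutes at 56 °C, before beating with 0.1 mm beads. Apply the enzymes before the kit's lysis buffer, which may inactivate them. Include a diluted whole-cell mock and a blank for each method, as enzymes can bring their own bacterial DNA. The mock should contain your two genera, staphylococci, Gram-negatives and Corynebacterium. Try it with both gentle and hard beating after the enzymes, since gentle settings can miss Corynebacterium. Genus-specific qPCR will give a quick answer before you resequence.

If the enzymes close the gap, adopt them. If only their full protocol does, swap in their spin and fat handling next. Let closeness to the mock's known composition decide which method and beating setting are more accurate, since higher diversity alone doesn't prove it. Meanwhile, don't pool the two datasets, and if you can't reconcile the methods, have one lab extract everything.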